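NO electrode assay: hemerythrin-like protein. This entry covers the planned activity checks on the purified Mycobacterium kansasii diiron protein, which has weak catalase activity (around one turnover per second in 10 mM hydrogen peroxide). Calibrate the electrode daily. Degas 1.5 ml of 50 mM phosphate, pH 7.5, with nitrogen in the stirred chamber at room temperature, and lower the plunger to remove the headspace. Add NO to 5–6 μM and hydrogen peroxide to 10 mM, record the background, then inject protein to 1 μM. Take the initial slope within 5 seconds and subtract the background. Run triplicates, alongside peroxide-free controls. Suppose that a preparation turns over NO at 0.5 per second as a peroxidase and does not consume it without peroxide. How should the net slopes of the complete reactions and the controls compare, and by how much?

At 1 μM protein, a turnover of 0.5 per second corresponds to NO consumption at 0.5 μM per second. Subtracting the background removes electrode drift, leakage and any direct reaction with peroxide, but cannot remove effects that begin when the protein is injected.

One such effect is oxygen production by the catalase activity, since oxygen consumes NO and would appear only in the complete reaction. One turnover per second gives at most about 5 μM oxygen in 5 seconds. Aqueous NO autoxidation is second order in NO and first order in oxygen, with a constant for NO loss of roughly 8 × 10⁶ M⁻² s⁻¹. At 5.5 μM NO and 5 μM oxygen, the rate is therefore roughly 0.001 μM per second, or about 0.2% of the enzymatic rate. Even air-saturated buffer would give only about 0.06 μM per second. Catalase-derived oxygen cannot mimic the activity within this window, and it consumes a negligible share of the peroxide.

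The other concern is timing. At the stated rate, 2.5 μM NO, nearly half the total, disappears within 5 seconds. The trace could curve if the enzyme is not saturated with NO, and mixing and electrode lag could soften its beginning. These effects may modestly lower the measured slope, so the earliest linear portion after mixing should be fitted. They would not erase the difference from the controls.

The complete reactions should show a net NO decline of about 0.5 μM per second, or 30 μM per minute as an initial rate, while the peroxide-free controls should have net slopes near zero. The difference is thus about 0.5 μM per second and reflects the peroxidase activity. A fold difference would not be meaningful, because the control slope is essentially noise.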